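Optical density is meant to tell microbiologists whether a culture is growing, since more cells let less light through. In broth tinted by processed wood, however, bacteria can also lighten the liquid, and a multiplying population may seem to stand still. The cure is to spin out the cells and subtract the liquid's own reading each time.

The difficulty extends to any instrument that receives signals from both its subject and the surrounding material at one wavelength.

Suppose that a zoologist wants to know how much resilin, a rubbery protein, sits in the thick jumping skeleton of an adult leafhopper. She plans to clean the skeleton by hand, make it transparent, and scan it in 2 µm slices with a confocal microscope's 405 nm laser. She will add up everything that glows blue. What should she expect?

Her sum has room for only one source of light, and any other will be silently included. Resilin corresponds to the cells, and the stiff chitinous cuticle around it to the broth. In related froghoppers and planthoppers, that cuticle also glows blue at 405 nm, leaving confocal autofluorescence unable to separate the two adequately. Fading broth hides growth, but glowing cuticle adds apparent resilin, so she should suspect an exaggerated total.

She cannot spin a skeleton apart, but she can try colouring one component. In those relatives, the answer is an overnight stain of 0.01 mg/ml Acridine Orange in buffered saline with 1% Triton X-100. Resilin is then excited at 488 nm and recorded at 520–580 nm, while 405 nm excitation and 410–465 nm emission show the cuticle. Before trusting this in leafhoppers, she should confirm that the stain marks the resilin visible in wide-field ultraviolet photographs taken beforehand.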